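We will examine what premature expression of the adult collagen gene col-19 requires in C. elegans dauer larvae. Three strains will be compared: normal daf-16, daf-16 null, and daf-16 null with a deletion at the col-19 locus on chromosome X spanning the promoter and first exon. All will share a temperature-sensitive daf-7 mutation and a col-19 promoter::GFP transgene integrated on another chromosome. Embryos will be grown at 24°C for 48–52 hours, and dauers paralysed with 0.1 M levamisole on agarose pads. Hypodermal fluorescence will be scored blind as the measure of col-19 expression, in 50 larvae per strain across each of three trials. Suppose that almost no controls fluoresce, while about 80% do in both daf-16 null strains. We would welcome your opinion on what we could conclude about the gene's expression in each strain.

Let's draw two separate pieces of DNA: native col-19 on X, and the transgene with its own promoter on another chromosome. They share transcription factors, but only the transgene makes GFP. Deleting the native promoter and first exon should abolish normal col-19 transcription while leaving the reporter intact. So in strain three we have about 120 of 150 larvae glowing, with essentially no normal col-19 message expected.

Could the reporter also mislead us in strain two? An integrated array may carry tens to hundreds of promoter copies, against two native ones, and it lacks some native regulatory context. Still, nearly dark controls against 80% positives show a real response to daf-16 loss. Native induction is plausible, although these scores cannot establish it or its size.

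Now we compare timescales. GFP matures in roughly an hour or less and can persist for a day or more, so fluorescence at 48–52 hours could include transcription around dauer entry. Minutes in levamisole are too short to create that signal.

We can conclude that the col-19 promoter reporter is off in controls and prematurely activated without daf-16, and that this activation doesn't require an intact native locus. Native col-19 is probably off in controls, probably on in the daf-16 null, and should be absent in the deletion strain despite identical fluorescence. To confirm that, we would measure native transcripts in picked dauers by RT-qPCR or single-molecule FISH, using sequence absent from the transgene and the deletion strain as our negative control.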